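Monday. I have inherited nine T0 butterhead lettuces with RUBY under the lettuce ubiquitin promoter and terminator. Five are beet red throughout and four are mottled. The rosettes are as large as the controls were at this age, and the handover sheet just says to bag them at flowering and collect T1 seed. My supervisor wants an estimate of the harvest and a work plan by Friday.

Beet red throughout, with the native ubiquitin cassette, is the detail that matters. Such plants can thrive, shed yellow pollen and still barely self. They accept wild-type pollen but fail as donors, which points to male sterility. Pigment cost might explain it, though that is unproven.

So I cannot promise the customary thousand seeds each. I will put down 0–50, meaning at most about 250 from all five, with some bags probably empty. The evidence behind that range is slim, so I will count filled seed before requesting trays.

If I wait to see empty heads, I will have wasted much of the flowering period. Today I start weekly sowings of wild type. From the first open flower, I will wipe their pollen over the red plants' stigmas, tag those heads and collect them about a fortnight later, leaving the rest to self. Even that should give only tens of offspring.

The mottled four stay, since they usually seed and can have fully red progeny. If we need plentiful seed, I will propose the weaker Arabidopsis ubiquitin 10 promoter with the pea RBCS terminator.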